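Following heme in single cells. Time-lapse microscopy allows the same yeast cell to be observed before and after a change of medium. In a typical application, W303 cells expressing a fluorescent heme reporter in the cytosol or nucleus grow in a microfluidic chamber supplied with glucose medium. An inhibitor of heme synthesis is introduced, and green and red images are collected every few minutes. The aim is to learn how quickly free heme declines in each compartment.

Most people reach first for HS1-M7A, having learned that it rests at 20-50% occupancy while HS1 is saturated. In W303 this is likely to give flat traces that resemble a stable heme pool. The rule describes S288C-derived strains, which have defective HAP1. Functional Hap1 lowers free heme in the nucleus as well as the cytosol, without causing heme deficiency. M7A therefore tends to begin near zero, and better optics cannot reveal a fall from there.

For a depletion time course in this background, start with HS1. Its cytosolic occupancy is roughly 70%, although this estimate comes from few cultures and should not be assumed for the nucleus.

Before filming, image both sensors in untreated cells in the chamber. For each sensor and compartment, establish R_empty with heme-depleted cells and R_full with permeabilized cells in saturating hemin. Convert the background-corrected eGFP/mKATE2 ratio R to occupancy using (R − R_empty)/(R_full − R_empty). Retain the sensor whose distance from empty most clearly exceeds replicate variation, and plot its occupancy against time. Any strains whose kinetics are compared should share a HAP1 genotype, since losing Hap1 slows the delivery of new heme.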